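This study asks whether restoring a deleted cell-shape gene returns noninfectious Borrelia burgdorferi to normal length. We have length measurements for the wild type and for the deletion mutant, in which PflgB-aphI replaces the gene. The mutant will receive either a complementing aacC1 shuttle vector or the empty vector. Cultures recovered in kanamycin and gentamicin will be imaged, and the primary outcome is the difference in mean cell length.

The length comparison requires verified transformants. PflgB-aphI can raise gentamicin's minimum inhibitory concentration about fourfold, so the customary 40 µg/mL may admit untransformed mutants and make a working gene appear unable to restore length. Before transformation, we will titrate gentamicin against the deletion mutant itself, because the shift may vary with background. Selection will use 200 µg/mL kanamycin and at least 80 µg/mL gentamicin, at a dose that stops the mutant but spares an aacC1 control. Cultures will enter the analysis only if PCR detects the vector and the matched no-DNA culture fails to grow.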